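Skimming, I'd have taken the extra smooth muscle actin-positive cells in zebrafish hearts with blocked regeneration for activated fibroblasts, as in mammals. But they lack a fibroblast reporter. The stain is real, and the borrowed identity is wrong.

My other reading concerns mouse marrow cultured with FLT3L, a growth factor. Standard dendritic cell markers also gather precursors there, making the sorted cells look poorer at activating T cells. Both labels admit strangers once moved to a new setting.

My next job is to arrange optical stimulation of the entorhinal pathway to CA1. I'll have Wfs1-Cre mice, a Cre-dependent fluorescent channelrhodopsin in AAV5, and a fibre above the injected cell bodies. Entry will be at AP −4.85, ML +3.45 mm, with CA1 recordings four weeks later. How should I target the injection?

I'd also be letting a marker certify identity, and anything else bearing it would join the response. Wfs1 is my actin stain or sorting rule, and each stretch of cortex is a new setting. If I recruit dentate-projecting cells, I could mistake relayed activity for direct input.

With tau, this driver alone doesn't ensure CA1 selectivity. On my track, DV −3.3 gives CA1-selective spread, but −3.7 gives dentate spread and weaker CA1 labelling, possibly via stellate cells. I can only suspect that my vector behaves similarly, and I can't sort neurons afterwards. I'll pilot both depths, co-stain for Wfs1 and reelin, and adopt −3.3 if its fluorescent axons reach CA1 stratum lacunosum while sparing the dentate molecular layer.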